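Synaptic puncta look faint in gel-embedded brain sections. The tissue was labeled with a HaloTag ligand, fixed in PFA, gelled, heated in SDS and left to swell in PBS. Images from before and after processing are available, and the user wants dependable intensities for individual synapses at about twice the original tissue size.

**Cause:** Doubling dilutes dye eightfold, so compare background-subtracted totals over matched regions. Denaturation may also release labeled protein.

**Remedy:** Start again without softening. Treat sections for an hour with 0.033 mg/ml acryloyl-X. Soak them in ice-cold PBS with 2.7 M acrylamide, 0.2 M acrylate, 0.2 mg/ml bis-acrylamide, 20 µg/ml 4-hydroxy-TEMPO and 2 mg/ml each of APS and TEMED (30 minutes), then gel (37°C, one hour). Three hour-long pure-water washes give only about twofold swelling, so PBS restraint is unnecessary.

**Check:** Some labs see cracking with other recipes, so inspect one section before continuing.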